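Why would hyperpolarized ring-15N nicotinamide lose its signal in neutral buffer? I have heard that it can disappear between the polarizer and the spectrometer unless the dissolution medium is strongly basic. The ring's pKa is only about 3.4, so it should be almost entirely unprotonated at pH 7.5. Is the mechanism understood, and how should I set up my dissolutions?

The mechanism hasn't been settled. The signal is probably lost at low field on the way over. Proton exchange at the ring nitrogen could be responsible, but so could binding to trace metals or other relaxing species.

The behavior itself is clear in at least one setup. Transfer at pH 7.5–8 gives no observable ring signal, and neither D2O nor a transfer magnet restores it. Ordinary water at pH 12–13 carries polarization through a 20-second trip. The pKa is a poor guide there, since the ring T1 keeps lengthening from around 25 seconds at pH 8–9 to over 40 at pH 13. Labs don't all agree, though, and the signal reportedly survives near pH 6 elsewhere. Here is how to proceed.

1. Prepare pH 13 medium in ordinary water with 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH.
2. Dissolve about 50 mg of sample in 4 mL and transfer at pH 12–13. You don't need a transfer magnet. If T1 is short, use 8 mL, although that halves the concentration and the gain may depend on your instrument.
3. Measure in base if you can. The solution isn't biocompatible, and it slowly hydrolyzes to nicotinate, so use it promptly.
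4. If you need neutral pH, rehearse the acid addition on unpolarized solution, because it can overshoot. At the magnet, add about 10 μL of concentrated HCl to 500 μL, shake vigorously for about 4 seconds and acquire at once. Expect to lose about 80%, with anything from half to nearly all being possible.
5. Run a neutral dissolution from the same batch with the same EDTA, volume, route and delay. Compare ring signals, including step 4 on the basic side if your experiment needs it. Confirm final pH and repeat if possible.

Stay neutral if that signal is usable and at least as strong. Choose base if it is clearly better and leaves enough for your experiment.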